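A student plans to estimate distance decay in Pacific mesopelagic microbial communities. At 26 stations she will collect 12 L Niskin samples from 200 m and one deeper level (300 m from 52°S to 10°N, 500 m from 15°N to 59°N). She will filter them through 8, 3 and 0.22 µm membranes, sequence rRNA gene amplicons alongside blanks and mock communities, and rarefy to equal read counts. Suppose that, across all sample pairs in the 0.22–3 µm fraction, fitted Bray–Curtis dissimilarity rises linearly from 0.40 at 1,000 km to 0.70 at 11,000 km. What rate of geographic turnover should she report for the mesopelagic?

The fitted slope is 0.30 over 10,000 km, or 0.03 per 1,000 km. Distance decay was developed largely for communities on land surfaces, where comparable habitats are separated horizontally. Ocean water is layered, and a few hundred vertical metres can matter as much as thousands of horizontal kilometres. The switch from 300 m to 500 m therefore needs sizing, because the most distant pairs span it.

Within either region, about half the pairs already compare 200 m with the deeper level. Between regions, a quarter compare 200 m with 200 m, half compare 200 m with a deeper level, and a quarter compare 300 m with 500 m. Mixed-depth pairs thus occur at all distances and mostly raise the intercept. Only the last quarter adds a mismatch tied to distance. If that mismatch adds roughly 0.1 to 0.2 in dissimilarity, it contributes about 0.025 to 0.05 of the 0.30 rise. Explaining even half the rise would require an added 0.6 in those pairs, which is implausible. The depth change probably steepens the slope modestly without creating it.

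A single rate also assumes that the index has room to rise. Bray–Curtis saturates near 1, but values of 0.40 to 0.70 with a linear trend give little reason to expect serious compression.

She should report about 0.03 Bray–Curtis units per 1,000 km for the 0.22–3 µm fraction at 200 to 500 m, over separations of 1,000 to 11,000 km. She should state the change in sampling depth and give the slope for 200 m samples alone as a depth-matched comparison. The rate describes turnover along this transect, including changes in water mass, and does not by itself measure dispersal limitation.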